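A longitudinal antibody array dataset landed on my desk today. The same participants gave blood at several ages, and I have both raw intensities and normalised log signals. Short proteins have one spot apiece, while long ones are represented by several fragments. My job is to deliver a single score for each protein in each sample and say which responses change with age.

My instinct is to take the brightest fragment, because that preserves a localised response. But if that fragment has already levelled off, biologically or at the detector's limit, I'll miss whatever happens below it. I could check whether the winner switches between ages, yet a permanently high fragment would pass that test perfectly. What I need to know is whether the fragments travel together.

I'll start from the log signals and compute the Pearson correlation over time for every fragment pair, separately for each participant and protein. So few timepoints make these noisy, so I'll average across pairs and participants. Proteins near background give me a reference. Real antigens should generally correlate better, and I'll flag any strongly bound protein that doesn't.

Next I'll draw each fragment against age and look for a ceiling in the raw intensities. The plots matter because poor correlation could also mean one responder among silent fragments. With k fragments, a lone rise of d becomes only d/k in the mean, so I'd keep the maximum if that responder is unsaturated. With a flat leader above others rising by d, the maximum shows zero and the mean shows d(k−1)/k. With parallel curves, either will do.

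Where a leader masks change, I'll use the arithmetic mean of all k log signals, with the same fragments at every age. Single spots stay as they are. The leader stays in, since it may be the strongest real response. If we can probe the array with unrelated human monoclonal antibodies, a lack of binding would argue against nonspecific capture.

Finally, I'll compare trends from the mean, the maximum and the separate fragments. Where the mean remains almost level, I'll also present the dominant region apart from the rest. The evidence behind this concern is narrow, and saturation is only a suspected cause, so I won't assume my proteins are affected until I've looked.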